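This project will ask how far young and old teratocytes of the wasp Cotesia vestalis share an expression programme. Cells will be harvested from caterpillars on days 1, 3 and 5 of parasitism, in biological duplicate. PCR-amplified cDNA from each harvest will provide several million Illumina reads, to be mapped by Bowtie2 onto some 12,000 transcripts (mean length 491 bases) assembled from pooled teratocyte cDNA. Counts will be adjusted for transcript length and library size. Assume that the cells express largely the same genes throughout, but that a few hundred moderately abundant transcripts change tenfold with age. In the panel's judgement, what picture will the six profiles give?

My first question is whether the sequencing is deep enough, since missed transcripts could make similar cells look different. Several million reads over 12,000 transcripts gives a mean of a few hundred reads each. Expression is skewed and some reads will not map, so the typical transcript may receive only tens, and the rarest will drop in and out. A moderately abundant transcript, though, might go from roughly 200 reads to 20 or 2,000, far beyond counting noise. Depth would have to be lower by one or two orders of magnitude to obscure that. I would expect detection to be approaching a plateau, and would not interpret absences among the rarest transcripts as age specificity.

I also wonder about distortion from PCR and the short assembled sequences. Both affect comparisons between different transcripts, but their biases should largely repeat across libraries prepared alike. Uneven amplification would have to approach several-fold between samples to rival the age effect, and that would be evident in the duplicates.

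Finally, could the changing transcripts skew library-size normalisation? A few hundred is only about 2 to 3 percent of the catalogue, but if most rose together they could take an appreciable share of the reads and make everything else appear somewhat lower. That common shift would leave log-scale correlations essentially intact, and scaling by median ratios would correct it.

I therefore expect six broadly similar profiles, with most well-measured transcripts detected at every age and high correlations between ages, perhaps around 0.9 on a log scale. Duplicates should agree most closely and group by age. Plots of one age against another should show a dense diagonal, widening at low counts, with a few hundred transcripts standing about tenfold off it. The picture will be a largely shared programme with a distinct, detectable age-dependent subset.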